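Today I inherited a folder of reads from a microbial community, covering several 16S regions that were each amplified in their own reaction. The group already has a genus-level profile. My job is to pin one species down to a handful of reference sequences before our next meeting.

I cannot assume that pooling regions gives the sharpest answer. Joint reconstruction fits counts, so PCR imbalance and misread bases can pull in additional references. Despite the average gain, many species fare better with one region.

I will run the community jointly and region by region, with identical settings. Each time, I will divide all my species' group frequencies evenly among their members, normalize within the species to p, and compute ambiguity as exp(−Σ p ln p). I will show every value and treat the narrowest list as tentative until I have checked it against the remaining reads.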